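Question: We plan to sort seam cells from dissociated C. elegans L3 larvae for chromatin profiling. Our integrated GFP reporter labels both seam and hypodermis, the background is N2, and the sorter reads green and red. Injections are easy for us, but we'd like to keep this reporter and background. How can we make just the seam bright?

Best answer: You want to switch something off in one population while its immediate neighbours keep it. A transportable inhibitor sounds unsuitable, but being transportable doesn't mean it will act beyond every source. Ruling out RNAi because it's systemic could exaggerate the risk to your seam signal and cost you a simple solution.

An intron-spaced GFP hairpin, apparently driven by dpy-7syn1, can strongly dim the hypodermis without noticeably dimming the seam, with no transport mutation. It's unexplained, the evidence is slim, and other labs see spread from other tissues, so run a pilot.

Inject that construct with a red co-marker, avoiding native dpy-7, which is weakly active in dividing seam cells. Compare carriers and non-carriers at L3, with each tissue's exposure set on non-carriers. Silencing varies between animals, so choose a line with consistently dark hypodermis and bright seam, integrate its array so that non-carriers don't contaminate the preparation, and recheck both tissues and the purity of a small sort before scaling up.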